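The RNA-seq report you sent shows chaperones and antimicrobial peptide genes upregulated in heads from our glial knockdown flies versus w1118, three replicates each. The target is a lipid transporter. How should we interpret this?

I'd read it as a stress signature that can't yet be attributed to the transporter. Chaperones and antimicrobial peptides are among the most variable genes in fly RNA-seq, and w1118 doesn't control for GAL4, hairpin expression or genetic background.

The likeliest explanation is a difference between stocks or their handling, since microbes, age and crowding shift antimicrobial peptides, while brief warming induces chaperones. Next is stress from GAL4 or RNAi itself. A real response is also plausible, because disturbed glial lipid handling can damage neurons and activate immunity.

First confirm that the transporter is reduced, and plot these genes by replicate. One high sample suggests infection or handling, while consistent increases leave both background and knockdown in play. Accompanying changes in lipid metabolism genes would be encouraging.

Then run qPCR for Hsp70, Diptericin and Drosomycin, comparing the knockdown with the driver crossed to a background-matched control hairpin, the hairpin alone, and a second independent knockdown. Match age, sex and density, and freeze at the same time of day. Use dissected brains if possible, because heads contain fat body, a major source of these peptides.

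If only the two knockdowns show the signature, follow up with lipid droplet staining and look for degeneration with age. Otherwise, repeat the sequencing against the matched control before trusting the other hits.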